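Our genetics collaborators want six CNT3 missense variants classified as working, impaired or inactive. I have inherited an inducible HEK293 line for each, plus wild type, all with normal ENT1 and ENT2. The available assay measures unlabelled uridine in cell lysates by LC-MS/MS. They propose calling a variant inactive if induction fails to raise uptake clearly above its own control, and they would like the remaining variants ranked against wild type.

Every uridine peak I measure includes the cells' own supply. My controls therefore won't necessarily fall when I block more transport. Dipyridamole can push them up several-fold, possibly by preventing escape, though that is unproven. A weak variant could then show so little fold induction that I'd call it inactive.

Before touching the variants, I'll test wild type, induced and uninduced, with no inhibitor, 50 nM nitrobenzylthioinosine (NBMPR) and 5 µM dipyridamole. I'll use triplicates, 10 µM uridine for 10 minutes, and separate substrate-free blanks for each condition. Blanks that climb with an inhibitor would suggest retention. They stay out of the ratio calculation because subtraction would make it erratic.

The widest induced/uninduced ratio decides the condition for all seven lines. That will probably be NBMPR, but our cells must confirm it. For ranking, I'll check linearity, calculate (induced rate − uninduced rate)/substrate concentration, and express each clearance relative to wild type. Any follow-up with gemcitabine needs its own inhibitor test, since dipyridamole need not carry this penalty there.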